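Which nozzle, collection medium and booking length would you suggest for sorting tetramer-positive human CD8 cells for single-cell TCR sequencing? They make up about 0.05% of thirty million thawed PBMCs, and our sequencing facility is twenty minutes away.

I'd use a 100 µm nozzle at about 20 psi, collect into cold RPMI with 10% FBS, and book three hours, assuming droplet sequencing such as 10x.

You have at most 15,000 targets if 0.05% refers to all PBMCs, and might recover half. If it refers to CD8 cells, expect nearer 1,000 to 2,000.

1. Thaw with DNase and rest for an hour. Treat with 50 nM dasatinib for 30 minutes to improve tetramer staining, then add tetramer before anti-CD8. Include viability and dump channels.
2. Filter at about 10 million cells/mL and sort in purity mode at 5,000 events per second. That takes around 100 minutes, leaving time for setup and clogs.
3. Collect into 300 µL in a serum-coated 1.5 mL low-bind tube. Leave out EDTA, which inhibits reverse transcription.
4. Carry the cells on wet ice, where twenty minutes is fine. Spin once at the facility at 400 g for five minutes, leave their required loading volume, and aim to load within an hour.

Confirm that they're using 5′ V(D)J chemistry and will accept the sorter's count, so you don't spend cells recounting. If sorter time is tight, magnetic tetramer enrichment cuts the booking to about an hour, with some loss. For only a few hundred cells, sort directly into lysis plates and transport them on dry ice.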